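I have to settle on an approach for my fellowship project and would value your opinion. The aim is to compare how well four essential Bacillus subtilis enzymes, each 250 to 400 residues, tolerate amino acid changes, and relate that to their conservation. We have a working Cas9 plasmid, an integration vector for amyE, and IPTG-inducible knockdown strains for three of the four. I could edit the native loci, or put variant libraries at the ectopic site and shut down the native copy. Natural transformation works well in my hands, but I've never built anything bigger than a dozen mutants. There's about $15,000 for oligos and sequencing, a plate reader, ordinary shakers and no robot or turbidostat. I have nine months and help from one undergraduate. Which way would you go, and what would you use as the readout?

I'd put the libraries at amyE and read out pooled growth by amplicon sequencing. That uses your efficient transformation, lets lethal variants survive until selection, and avoids guide-dependent editing biases that would confound comparisons between enzymes.

Full saturation means about 25,000 variants, which is ambitious for a first library. I'd order about six varied substitutions per position, plus stops and synonymous controls, in tiles short enough for overlapping paired reads. Budget roughly $5,000 for oligos and $6,000 for sequencing, reserving the rest for repeats.

Spend two months piloting one tile while building the fourth knockdown. Use the plate reader to confirm that wild type rescues and a catalytic mutant doesn't. If your knockdowns are CRISPRi, recode the guide target in the ectopic copy and check for polarity on downstream genes. Keep expression near native, because overexpression hides damage.

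Collect 100 transformants per variant in each of three replicates. Grow with and without knockdown in flasks, diluting to stay below OD 0.5, and sample at about 0, 5, 10 and 15 generations. Defective variants can linger longer for one enzyme than another, so stopping early can make it look more tolerant. Plot the fraction of variants lost against generations at similar read depth, and compare tolerance at a common point where all four curves have flattened. Your knockdowns may need more than 15 generations, so extend if any is still rising. Use amyE-specific outer primers to exclude the native gene, scale scores between stops and synonymous variants, and compare position averages with conservation.

Native Cas9 editing is best for validating a dozen variants, or as the fallback where complementation fails. If time slips, finish three enzymes properly.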